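A volunteer sits alone in dim light, watching a nature video. This is the control in an experiment on inducing feelings of detachment, yet the viewing itself raises detachment, possibly through passive immersion. The real induction consequently looks weaker.

In RNA splicing assays, short test sequences are scored against a supposedly neutral one. That sequence may hide a motif that suppresses a splice site, making true suppressors appear inactive. In both fields, the control does some of the treatment's work.

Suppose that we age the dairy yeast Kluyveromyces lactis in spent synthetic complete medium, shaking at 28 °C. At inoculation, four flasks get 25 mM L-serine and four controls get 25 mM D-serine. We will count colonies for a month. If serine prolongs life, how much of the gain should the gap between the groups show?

Every group receives something, so any benefit common to both will drop out of the difference.

| Part | Detachment | Splicing | Yeast |
|---|---|---|---|
| Treatment | Induction | Test sequence | L-serine |
| Reference | Video | Neutral sequence | D-serine |
| Reference's action | Raises detachment | Can suppress a site | May prolong life |

The gap may thus show only part of the gain. In one laboratory strain of baker's yeast, D-serine matches untreated cultures at 5 mM but falls between them and L-serine at 10–30 mM. It cannot replace L-serine as a nutrient, and nobody knows how it acts. Whether the dairy yeast responds likewise needs testing.

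A sequence can be screened for known motifs, but an unknown mechanism offers nothing to screen for, so measure survival directly. Include untreated flasks and both isomers at 5, 10 and 25 mM. An inert D-serine should match untreated cultures within a narrow confidence interval. At each dose, report L minus untreated as the whole gain, and L minus D as its stereospecific part.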